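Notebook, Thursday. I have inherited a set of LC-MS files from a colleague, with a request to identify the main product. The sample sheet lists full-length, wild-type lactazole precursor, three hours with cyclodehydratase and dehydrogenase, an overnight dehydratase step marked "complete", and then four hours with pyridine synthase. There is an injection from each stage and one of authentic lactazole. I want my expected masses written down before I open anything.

My first thought is native lactazole. My second is the +18 Da product, since I associate installing azoles first with a skipped serine. But that outcome needs the synthase present during dehydration, presumably closing the ring before a slow site reacts. Here it arrived afterward, and a slow site had all night.

So I count all five free serines, including the normally spared one. That predicts Dha4-lactazole, 18 Da light, at m/z 692.20 (2+), with native product minor.

I will test this on the intermediates first. The overnight step should remove 5 × 18.011, about 90 Da, whereas 72 Da would mean four dehydrations. Taking the leader amide and one more water from the resulting neutral mass gives my macrocycle.

Then I will pull 0.1-wide traces at 692.20, 701.20 and 710.21, plus the leader amide and ±100 m/z around the 4+ precursor for anything stalled. MS/MS against the standard should place the extra dehydration.

Endpoints will not prove my kinetic explanation. If we need native material, I will rerun with everything added at once.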